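What connects my reading on sputum with my reading on cellulose? RNA from sputum can carry bacterial DNA straight past a column designed to remove it. The bacteria probably remain whole in the extraction buffer, and smashing them with beads beforehand solves the problem.

Some coarse cellulose powders, meanwhile, yield too little glucose after the standard acid treatment, probably because acid is slow to enter them. Milling and longer swelling improve recovery. Both procedures apparently miss whatever is tucked inside something tough.

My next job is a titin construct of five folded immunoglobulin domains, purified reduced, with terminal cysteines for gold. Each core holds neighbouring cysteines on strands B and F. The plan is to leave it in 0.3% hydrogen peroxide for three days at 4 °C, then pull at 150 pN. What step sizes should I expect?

My targets are tucked away too, so chemistry that is quick in open solution may hardly proceed. Each domain resembles a bacterium or a cellulose grain, probably admitting little peroxide. I expect mostly 26 nm steps from reduced domains, and few of the 10 nm steps that mark a B–F bond. Calling that batch oxidized would be wrong.

Both parallels suggest breaking things, but I need intact domains, and the remedy here is a separate piece of knowledge. With 1 mM CuCl₂ in the peroxide, most buried pairs oxidize overnight. I'll switch to that, excluding EDTA and reductants and warming to room temperature if necessary. Then I'll use 20 mM TCEP for 30–60 minutes on ice to reopen just the exposed attachment cysteines, run size exclusion, and count 10 nm steps against an untreated control.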